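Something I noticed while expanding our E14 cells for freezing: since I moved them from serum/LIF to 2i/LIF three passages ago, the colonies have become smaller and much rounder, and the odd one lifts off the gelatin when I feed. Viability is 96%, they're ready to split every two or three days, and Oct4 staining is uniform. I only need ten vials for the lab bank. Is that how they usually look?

Yes, that's how E14 cells usually look in 2i/LIF. They form smaller, rounder, more tightly packed colonies as the culture becomes uniformly naive, and they grip gelatin less well without serum. With 96% viability, normal splitting times and uniform Oct4, I'd go ahead and freeze them.

A few things will help you get a good bank:

- Feed gently down the side of the dish with warm medium. If many colonies lift before harvest, collect them from the medium and pool them with the rest.
- Harvest about two days after splitting, while colonies are still bright and modest in size. Accutase works well, whereas trypsin needs an inhibitor or a serum-containing wash.
- Freeze about one million cells per vial in your usual freezing medium with 10% DMSO. One or two well-grown 10 cm dishes should cover ten vials.
- Cool them at about 1°C per minute to -80°C, then move them to liquid nitrogen within a day or two.
- Label the vials with the passage number and "2i/LIF, 3 passages from serum", updated if you split again, so that the next person uses the right medium.

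Take a mycoplasma sample at harvest, and freeze an extra vial to test thaw next week. If attachment is poor after thawing, laminin-coated plates will hold them better.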